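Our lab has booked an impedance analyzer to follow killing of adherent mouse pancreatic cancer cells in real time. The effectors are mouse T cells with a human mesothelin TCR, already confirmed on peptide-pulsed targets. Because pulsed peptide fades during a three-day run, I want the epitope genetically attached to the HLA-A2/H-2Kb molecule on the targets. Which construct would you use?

Most people would start with a single-chain trimer using mouse β2m and either Y84A or a disulfide trap. On this chimeric heavy chain, both can go completely unrecognized, leaving impedance climbing despite capable effectors. Instead, link the epitope to human β2m and then to A2/Kb that keeps Y84 and carries H74L. That combination has the best support, though the evidence is sparse and does not reveal which feature is responsible. Before your booking, confirm that these targets are killed, with pulsed cells alongside, and that an irrelevant-epitope counterpart is spared.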